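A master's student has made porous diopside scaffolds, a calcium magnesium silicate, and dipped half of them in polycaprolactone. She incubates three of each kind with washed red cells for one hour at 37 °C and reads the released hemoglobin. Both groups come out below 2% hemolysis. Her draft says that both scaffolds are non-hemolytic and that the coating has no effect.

**What do her data support?**

They show only that no hemolysis was detected at one hour.

**Why might her conclusions fail?**

Reactive ceramics keep changing the liquid around them, so scaffolds that match early can cause large, very different amounts of lysis by 24 hours.

**What should she do?**

She should run separate triplicates for 1 and 24 hours, each time with its own saline control, water-lysed control and cell-free scaffold blanks. From blank-corrected absorbances, hemolysis (%) = 100 × (sample − saline)/(water − saline). She should report both times and judge the coating at 24 hours.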